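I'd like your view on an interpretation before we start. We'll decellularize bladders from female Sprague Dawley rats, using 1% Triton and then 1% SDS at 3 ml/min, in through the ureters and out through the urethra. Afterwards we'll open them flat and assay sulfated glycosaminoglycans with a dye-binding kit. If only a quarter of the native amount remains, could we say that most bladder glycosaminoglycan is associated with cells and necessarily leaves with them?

That inference assumes that removing cells is all your procedure does. Yet it also holds a hollow tissue inflated for hours, because inflow has to force its way out through a slender passage. When a treatment applies a mechanical load along with a chemical one, losses can't be assigned to the chemistry alone.

In your rig the urethra makes the bladder fill, and a loss of around three quarters is about what to expect from filled rat bladders. Given a free exit, the same detergents remove more DNA while leaving glycosaminoglycan content near native. Pressure probably injures the matrix, although that explanation is untested. You would be presenting an avoidable processing loss as a fact about where these molecules reside.

Slice off the apex after thawing, and let the solutions pass from both ureters out through that opening with no backpressure. The bladder should stay slack throughout, so widen the cut if it doesn't. Use 6 hours of Triton, 1 hour of deionized water and 2 hours of SDS, followed by a 24-hour rinse. Confirm with DAPI that the nuclei are gone, and base any claim on these drained scaffolds, comparing them with the same region of native wall and recording dry weights for both.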